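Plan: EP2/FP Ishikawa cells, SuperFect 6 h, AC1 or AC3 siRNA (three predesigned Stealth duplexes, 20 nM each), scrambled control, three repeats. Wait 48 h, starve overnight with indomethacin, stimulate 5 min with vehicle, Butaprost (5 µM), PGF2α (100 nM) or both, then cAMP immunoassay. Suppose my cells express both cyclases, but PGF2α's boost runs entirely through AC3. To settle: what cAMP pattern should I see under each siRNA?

I'll start with where the cAMP comes from. Butaprost at 5 µM should strongly activate EP2 and Gs, which can drive several cyclase isoforms. PGF2α at 100 nM should occupy most FP receptors, signalling through Gq and calcium within seconds. Five minutes is ample for both, and I have stipulated that the extra cAMP requires AC3.

Will the AC3 protein be gone in time? The 48 h wait plus overnight starvation gives roughly 65 h. If its half-life is about a day, that allows nearly three half-lives, while siRNA silencing usually lasts several days. Allowing for untransfected cells, I'd roughly expect 60–80% depletion. A boost of 50 units above a Butaprost response of 100 would then shrink to about 10–20. To preserve the whole boost, the remaining enzyme would need several-fold spare capacity, which seems unlikely when I am measuring its immediate product. I'd confirm each knockdown in parallel wells, with scrambled RNA matched to the total dose, 60 nM if the duplexes are pooled.

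Could something run out and flatten the differences? Cellular ATP is millimolar and cAMP reaches roughly micromolar levels, so substrate is plentiful. I haven't listed a phosphodiesterase inhibitor, and breakdown can be substantial within five minutes, but faster synthesis should still give more cAMP. That mainly affects the height of the bars, and I can choose lysate dilutions to stay on the standard curve.

So with scrambled siRNA, I expect PGF2α alone near vehicle, a clear rise with Butaprost, and a larger rise with both. AC1 siRNA should preserve that boost. AC3 siRNA should bring the combination down to, or slightly above, its own Butaprost-only bar. Butaprost should still work through the remaining cyclases, although its bar may drop somewhat with either knockdown, so I'll judge the boost within each siRNA group.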